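Reactive conditions can transform more of a molecule than intended, and the extra products are easily given the wrong identity. Enzymologists, for instance, routinely supplement oxygenases with iron. If the product contains an oxygen–oxygen bond, an isomer of equal mass can replace it, probably because free iron breaks that bond. A standard recipe thus misleads when it meets an unusual structure.

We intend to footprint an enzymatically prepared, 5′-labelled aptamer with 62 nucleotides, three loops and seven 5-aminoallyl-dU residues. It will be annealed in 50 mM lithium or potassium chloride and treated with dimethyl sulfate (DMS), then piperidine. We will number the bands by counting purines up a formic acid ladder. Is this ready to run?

This plan also trusts familiar reagents with an unfamiliar group, which may react and add products of its own. Here the cleavage chemistry stands in for the iron, and the modified base for the fragile bond. Each overlooked band would move later assignments one purine toward the 3′ end.

Limited observations show that aminoallyl-dU is indeed cleaved in both reactions, for unknown reasons. Extra iron can be omitted, but our reagents are essential, so revise the reading first:

1. Predict ladder bands at A, G and aminoallyl-dU.
2. Predict DMS bands at G and aminoallyl-dU.
3. Anchor on a distinctive cluster, since the shortest fragments may be lost.
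4. Mark the modified positions separately, and score protection only at guanines.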